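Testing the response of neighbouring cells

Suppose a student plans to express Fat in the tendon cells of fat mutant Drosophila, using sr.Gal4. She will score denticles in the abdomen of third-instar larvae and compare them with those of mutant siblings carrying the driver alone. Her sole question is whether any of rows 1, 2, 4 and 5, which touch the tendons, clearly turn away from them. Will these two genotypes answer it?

They will. An additional control lacking Dachsous is needed when measuring range, because weak shifts two cells away occur even without Fat's binding partner. This question concerns only clear turning in adjacent rows, which change slightly at most when the partner is missing.

Identify the rows from cell outlines and score them blind. For each row and larva, divide anterior-pointing minus posterior-pointing denticles by all denticles, sideways ones included. Compare with the driver-only siblings as planned, and accept a clear turn away from the tendons as repolarisation.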